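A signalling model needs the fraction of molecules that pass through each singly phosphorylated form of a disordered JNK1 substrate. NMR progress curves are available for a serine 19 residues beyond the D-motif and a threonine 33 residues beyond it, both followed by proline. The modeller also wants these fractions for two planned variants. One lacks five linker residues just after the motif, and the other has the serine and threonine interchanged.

The fractions follow from how each site acquires its rate.

1. Suppose an unmodified site reacts with probability k dt in a short interval. Then dp/dt = k(1 − p), giving p(t) = 1 − exp(−kt). Assign peaks using single alanine mutants, fit both curves and confirm that they approach completion.

2. Test independence. There should be no lag, and removing one site should barely alter the other's rate.

3. For independent sites A and B, the chance that neither has reacted is exp[−(k_A + k_B)t]. Multiplying by k_A and integrating over time gives k_A/(k_A + k_B) as the fraction taking route A. With r = k_fast/k_slow, the fast route carries r/(1 + r).

4. To predict variants, write each rate approximately as k = C × g × s. Here C covers enzyme conditions, g covers placement, and s covers the acceptor and flanks. One construct cannot separate g from s, so assigning the whole rate difference to proximity is unjustified.

5. For JNK1, g is nearly flat from about 13 to 43 residues downstream, although it drops sharply upstream. Both g and C thus cancel, leaving r ≈ s_fast/s_slow. The deletion puts the sites at 14 and 28, so predict roughly unchanged route fractions, provided their flanks remain intact.

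6. Split s into an acceptor factor and a flank factor. Let a be serine's advantage over threonine, and f the advantage of A's flanks over B's. With serine at A, k_A/k_B ≈ fa. After the interchange it is about f/a. The preferred route reverses only if f lies between 1/a and a. Matching the flanks sets f near 1. Otherwise, move acceptors together with their flanks to obtain reversal.

This factorisation is approximate, its basis is mainly one scaffold, and other groups' findings are mixed. Measure r in both variants before fixing the model's parameters.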